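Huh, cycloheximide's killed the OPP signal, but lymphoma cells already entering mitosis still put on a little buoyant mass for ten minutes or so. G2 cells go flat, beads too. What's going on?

My best bet is solute uptake during mitotic swelling. Cells gain roughly 10 to 20% in volume from prophase, driven by ion transport that needs no new protein. Water alone adds essentially no buoyant mass, but accumulated ions and other osmolytes can add a little if what enters is denser than the medium. Which solutes carry the mass is uncertain, but swelling fits the timing, and the flat G2 cells and beads argue against drift.

Next is a small measurement effect as the cell swells and its cortex stiffens, which can alter its path through the channel or the peak shape. Beads wouldn't reveal that. Continued lipid synthesis is also possible, though lipid has so little buoyant mass that it's a weak candidate. Residual translation comes last, but a few mitotic cells can hide in a population OPP histogram, so gate on phospho-histone H3 and compare with a no-OPP control.

The quickest test is cycloheximide with and without the sodium/hydrogen exchange inhibitor EIPA, starting around 10 µM, which should reduce swelling. Add EIPA one to four hours before mitosis and keep it present, but add cycloheximide just before entry, because it stops earlier G2 cells from reaching mitosis. Confirm that the cells still enter, using a marker that doesn't depend on swelling, and that swelling really falls, using fluorescence exclusion or weighing in two media of different density. If the gain shrinks along with the swelling, that supports osmolytes, although EIPA also affects intracellular pH and macropinocytosis.

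You can also learn a lot from existing traces. Follow them through mitotic exit, since an osmotic gain should largely reverse as volume recovers, while new biomass should stay. Then see whether the gain tracks transit time or node deviation. If it does, refit the peaks and repeat at another flow rate, which shouldn't change real mass.

If it remains ambiguous, quantitative phase imaging gives an independent estimate of dry mass, though that includes solutes too. Meanwhile, report it as a translation-independent buoyant mass gain, and express it in picograms beside the untreated gain over the same window, so you know how much it affects your mitotic growth rates. Before reading those rates as biosynthesis, remeasure with EIPA alone and check that it leaves G2 growth and mitotic OPP signal unchanged.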